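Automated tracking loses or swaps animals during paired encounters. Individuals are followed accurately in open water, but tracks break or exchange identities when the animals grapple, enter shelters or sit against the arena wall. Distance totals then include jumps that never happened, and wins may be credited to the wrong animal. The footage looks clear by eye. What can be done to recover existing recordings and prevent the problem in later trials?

The likeliest cause is that the tracker merges touching animals into one blob, then guesses who is who when they separate. Shelters force a similar guess on reappearance, while losses at walls usually come from shadows, reflections or a tight arena mask. Since the footage is clear, most of it should be recoverable. Watch a few failures with the detection overlay on: one outline around two animals means merging, an extra outline means a reflection, and a resting animal that fades away is being absorbed into the background model.

For existing recordings, retrack with a fixed background, the animal count set to two, body size limits and a mask that includes animals against the wall. Define shelters as hidden zones. Then flag every contact, shelter exit and impossible speed, and check identity by eye on either side, using size or natural markings. A speed filter alone misses swaps between adjacent animals. If there are too many to check, try idtracker.ai, which learns individual appearance, or SLEAP trained on grappling frames, though both still need proofreading.

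Delete false jumps and interpolate only short gaps, up to about half a second. Report distance per time tracked, along with the proportion missing, because the animals that fight most lose the most data. Score wins by hand, and leave the winner unassigned where identity is uncertain.

For later trials, the biggest improvement is marking both animals distinctly, with paint dots on a hard carapace or elastomer in fish, and tracking by color. Put marks in two places so one stays visible, and randomize colors across treatments. Under infrared, use different shapes instead. Add matte walls, a contrasting floor and diffuse light, lock focus and exposure, and record the empty arena first. Shelters made of infrared-transmitting acrylic let an infrared camera see inside while staying dark to the animals.

Before the next full run, compare two or three pilot encounters against hand scoring to confirm that identities survive each grapple.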